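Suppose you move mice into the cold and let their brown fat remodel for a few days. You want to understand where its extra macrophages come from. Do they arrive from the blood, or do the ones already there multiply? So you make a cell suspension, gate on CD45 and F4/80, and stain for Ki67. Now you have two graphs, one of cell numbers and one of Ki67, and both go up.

Who says those graphs describe the same cells? Cold also expands monocyte-derived dendritic cells, and they wear F4/80 too. Single-cell transcripts put most of the cycling in dendritic cells, though that covers one depot at one time point and awaits flow confirmation. Your isotype control won't warn you, because the staining is real.

So settle identity before origin. Set aside eosinophils and monocytes, pick out macrophages with CD64 plus MerTK, and find dendritic cells in what remains with CD11c and MHCII. Then pulse with EdU for two hours and ask whose labelling rises.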